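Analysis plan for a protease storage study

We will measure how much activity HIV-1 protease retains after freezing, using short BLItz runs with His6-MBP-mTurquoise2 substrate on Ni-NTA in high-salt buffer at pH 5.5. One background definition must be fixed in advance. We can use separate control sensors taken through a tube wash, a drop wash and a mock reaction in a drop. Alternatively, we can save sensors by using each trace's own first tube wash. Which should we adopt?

A quick subtraction of the first wash would understate activity and could make a weakened aliquot look dead. Signal falls during that wash but stops falling in the following drop wash, so the early slope overstates reaction drift.

We will therefore use separate controls. Every loaded sensor will spend 60 seconds in a 250 µL tube and 30 seconds in a 4 µL buffer drop before its 4 µL reaction. Provided that the buffer blank and fully inhibited enzyme stay nearly flat, we will report the reaction's fall as cleavage.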